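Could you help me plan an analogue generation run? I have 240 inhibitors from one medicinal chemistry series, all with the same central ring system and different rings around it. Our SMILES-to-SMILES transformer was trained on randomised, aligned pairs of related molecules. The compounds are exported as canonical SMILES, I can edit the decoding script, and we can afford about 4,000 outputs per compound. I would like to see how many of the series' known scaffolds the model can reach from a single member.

Rewrite the inputs so that each begins with the shared core. This is likely to matter more than any decoder setting. Aligned training pairs often open with the same tokens, so a model decoding left to right appears to copy early atoms and edit later ones. Canonical strings often start in a substituent, protecting what you want varied and exposing the core. Reordering can raise sampled recall severalfold.

1. Express the core as a substructure query and find its atoms in every inhibitor.
2. Shuffle the numbering repeatedly with RDKit's RenumberAtoms, writing each version with canonical=False.
3. Compare the core atoms of each renumbered molecule with its _smilesAtomOutputOrder property, and keep strings that open with them. Merely rooting at a core atom lets the traversal wander out early. If branches always interrupt the core, take the strings that finish it soonest.
4. Choose one qualifying string per compound. Dividing the budget among several is untested.
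5. For a smaller additional gain, give the decoder the opening core tokens as though it had already generated them. No retraining is needed. Make sure they neither freeze a substituent nor close a position you want varied, and omit this step if the core may change.
6. Use multinomial sampling at temperature 1.2, dropping partial strings that cannot become valid. Spend all 4,000 outputs, because recall can keep climbing into the thousands.

Then extract Bemis–Murcko scaffolds. Recall for one input is the number of distinct known scaffolds recovered divided by the number known, leaving its own scaffold out of both. Average across inputs and report pooled recovery separately.

The evidence is limited and the mechanism is inferred, so begin with a few compounds. Compare canonical, randomly rooted, core-first and forced-prefix inputs under sampling and beam search at your full budget, and confirm that core retention and recall both improve.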